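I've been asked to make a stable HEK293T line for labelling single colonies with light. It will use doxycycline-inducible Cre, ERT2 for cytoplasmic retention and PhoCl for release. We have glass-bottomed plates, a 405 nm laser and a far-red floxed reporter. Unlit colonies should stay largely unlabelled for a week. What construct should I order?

My instinct is to cage both ends, but then activation depends on two things happening to the same molecule. Whenever each happens only occasionally, getting both is rare. Cutting one PhoCl would leave Cre tied to the other ERT2, and I might blame the laser for my blank colonies.

Flanked Cre is known to be capable of photoconverting without recombining in lines like this. I can't be sure that cleavage is the reason, since that version is also missing 16 N-terminal residues. I'll avoid both features.

A lone ERT2 leaks badly, so I'll order full-length Cre, with nothing in front, followed by one PhoCl and two ERT2s separated by a seven-residue glycine-serine linker. Both anchors will leave together. To contain the remaining leak, I'll try 2-10 nM doxycycline for 24 hours, wash, illuminate straight away, and compare lit and unlit colonies on day six.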